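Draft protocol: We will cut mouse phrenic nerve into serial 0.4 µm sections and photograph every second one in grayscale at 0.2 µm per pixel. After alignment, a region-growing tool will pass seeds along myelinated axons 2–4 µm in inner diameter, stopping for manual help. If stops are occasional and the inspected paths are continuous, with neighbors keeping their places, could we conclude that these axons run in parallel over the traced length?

Comments: Resolution is the natural first concern, but even your narrowest axons will span ten pixels.

Omitting views while following something slender also invites scrutiny, since longer gaps can multiply failures faster than they eliminate steps. In axons of this size, spacings of 1.6–2.4 µm bring about 35–45% more corrections than 0.8 µm does, probably because seeds miss the shifting interiors. That is why 0.8 µm sections should all be traced.

What counts, though, is the distance between images. Alternate 0.4 µm sections lie 0.8 µm apart, which is already the recommended interval. The result you describe would support your conclusion, so proceed as drafted.

1. Photograph and align every second section.
2. Propagate the seeds, circling any unfillable interiors by hand.
3. Inspect the paths as planned, and report their arrangement over the traced length.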